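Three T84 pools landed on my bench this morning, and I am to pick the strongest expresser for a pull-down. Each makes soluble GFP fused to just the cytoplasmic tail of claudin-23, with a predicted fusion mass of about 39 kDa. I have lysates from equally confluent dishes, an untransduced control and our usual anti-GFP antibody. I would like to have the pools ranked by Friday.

Most people would start with a standard gel and measure the band near the predicted mass, and that is right for these samples. I would hesitate if I were detecting endogenous claudin-23, which can run around 130 kDa in T84 cells, probably through SDS-stable assembly with itself or other claudins. That job would call for whole-lane imaging and knockdowns to locate the protein.

My target, however, contains only the cytoplasmic tail. It lacks the membrane-spanning and extracellular regions through which claudins assemble, and anti-GFP will not detect the native claudin. I have no reason to expect that high complex or to make knockdowns.

I will reduce and heat the lysates as usual, load equal protein on a 12% gel, transfer and probe for GFP. The fusion should lie near 39 kDa and be absent from untransduced cells. Using an unsaturated exposure, I will subtract background, normalize to total protein and choose the pool with the most intact fusion, leaving out any free GFP near 27 kDa.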